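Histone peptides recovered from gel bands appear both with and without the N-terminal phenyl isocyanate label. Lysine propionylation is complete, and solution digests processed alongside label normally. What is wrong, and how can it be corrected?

The likeliest cause is too little phenyl isocyanate (PIC). The solution recipe (1%, 60 minutes) can under-label gel extracts, and longer incubation alone may not fix it. Carryover may contribute: ammonium bicarbonate competes for PIC, while residual acid protonates the N-termini. Your solution digests show that the reagent is sound.

1. Before digestion, wash the pieces three times, alternating 50 mM triethylammonium bicarbonate (TEAB) and acetonitrile, to remove ammonium, Tris and glycine. Digest in TEAB.
2. Extract with 50% then 100% acetonitrile, omitting formic acid.
3. Dry, redissolve in 10 µL of 100 mM TEAB and confirm pH 8 to 8.5 on pH paper. An acidic reading points to acid carryover.
4. In a fume hood, add 3 µL fresh 5% (v/v) PIC in anhydrous acetonitrile. Incubate for 90 minutes at 37 °C.

The gain may vary, so search with PIC as a variable modification and compare labeled and unlabeled peak areas.

Existing samples can usually be rescued by StageTipping, drying and relabeling.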